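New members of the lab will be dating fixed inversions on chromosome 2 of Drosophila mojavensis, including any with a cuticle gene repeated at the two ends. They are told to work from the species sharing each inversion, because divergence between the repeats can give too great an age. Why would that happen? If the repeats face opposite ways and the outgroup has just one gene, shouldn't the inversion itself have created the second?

Two histories produce that layout. Staggered breaks can create a duplication and an inversion together. Alternatively, a gene duplicates after the outgroup splits off, and a later inversion breaks between the copies, leaving one at each end. In the second history, the copies begin diverging before the inversion exists, so they overstate its age. The outgroup has one gene either way.

Fixed Drosophila inversions break between duplicated genes several times more often than chance predicts. The age gap itself has thinner support, namely the synonymous divergence of one pair of genes, and clock error could also produce such a mismatch. This procedure works under either explanation.

1. **Place the carriers on a dated species tree.** The inversion normally arose between their common ancestor and their split from the closest noncarrier. This bracket is the main result because it does not depend on when the gene duplicated. Expect a width of a few million years, with the reliability of the species dates.
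2. **Find the duplicated sequence.** Align the breakpoint regions with each other and with an uninverted genome, starting with BLASTN at E-value 1e-3 and word size 7. Keep pairs separate, because old and new duplicates can flank the same inversion.
3. **Choose the sites.** Use noncoding sites for duplicated segments. For intact cuticle genes, use synonymous sites, after a gene family tree confirms that both are co-orthologs of the outgroup gene. This guards against comparing more distant family members.
4. **Date each pair.** Use T = K/(2r), with divergence K and r = 0.0111 substitutions per site per million years. The factor of two reflects change in both copies.
5. **Examine the closest noncarrier if the order is unclear.** Adjacent orthologs of both copies establish that duplication came first. One copy leaves the question open.
6. **Record the bracket as the inversion's age.** Enter a copy date that fits as the working estimate, as you can expect for segments made by staggered breaks. Enter a clearly older one separately, as the age of the duplication.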